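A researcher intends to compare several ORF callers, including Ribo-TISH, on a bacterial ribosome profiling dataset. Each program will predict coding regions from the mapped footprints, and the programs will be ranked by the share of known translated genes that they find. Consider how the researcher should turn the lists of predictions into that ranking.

1. How do the predictions arise? Callers infer ORF boundaries from footprints. In bacteria such as E. coli, default Ribo-TISH, keeping each start's best call, often yields short fragments within genes.

2. Why not accept any overlap or a matching stop? Both ignore length, so a tiny in-frame fragment earns credit for an entire gene.

3. What should be counted? Count genes where one same-strand call and the gene each cover at least 70% of the other. Rescore at 1% and 90%, inspect genes passing only at 1% for truncation, and rank by sensitivity at 70%.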